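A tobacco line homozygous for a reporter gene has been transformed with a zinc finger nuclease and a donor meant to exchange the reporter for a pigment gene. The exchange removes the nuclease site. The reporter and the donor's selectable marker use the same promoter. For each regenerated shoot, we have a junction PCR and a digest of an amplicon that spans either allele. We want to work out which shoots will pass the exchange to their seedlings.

The usual choice is a half-cut shoot with a correct junction, but neither signal requires replacement. This donor can recombine into that junction and integrate elsewhere, while end joining destroys half the sites.

Now work forward. Inheritance requires replacement in germline cells, which strong, early cutting favours. Such cutting probably destroys the second site too, so cut signal divided by total signal approaches zero.

Therefore, self fully resistant, junction-positive shoots first, including those with oversized junctions, which one-sided replacement can produce. The evidence is thin, so confirm by genotyping about twelve seedlings each.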